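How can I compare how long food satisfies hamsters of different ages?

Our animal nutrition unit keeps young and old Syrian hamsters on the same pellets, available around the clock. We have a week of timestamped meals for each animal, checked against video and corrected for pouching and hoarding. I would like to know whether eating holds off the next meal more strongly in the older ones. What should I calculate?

Best answer: Fit interval = a + b × gut fullness, with age interactions and animal random effects, separately for light and dark. This separates baseline waiting (a) from delay per gram (b). Dividing by meal size blends them and overlooks earlier food.

Fullness after a meal is its weight plus max(0, √(fullness after the previous meal) − k × elapsed gap/2)². Start from zero after a long pause, and choose one shared k by predicting young animals' held-out intervals.

Support comes mainly from rats, so check that this predicts your hamsters' intervals better than the ratio does.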